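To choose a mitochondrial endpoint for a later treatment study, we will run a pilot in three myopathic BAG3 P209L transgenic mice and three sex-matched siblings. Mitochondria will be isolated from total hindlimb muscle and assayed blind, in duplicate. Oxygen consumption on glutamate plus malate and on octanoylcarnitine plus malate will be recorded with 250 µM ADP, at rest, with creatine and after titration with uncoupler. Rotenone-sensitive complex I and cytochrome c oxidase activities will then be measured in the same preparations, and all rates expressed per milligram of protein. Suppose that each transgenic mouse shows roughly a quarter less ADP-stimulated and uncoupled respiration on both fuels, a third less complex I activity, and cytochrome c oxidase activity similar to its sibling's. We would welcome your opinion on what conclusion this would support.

The obvious reading is reduced respiratory capacity associated with a complex I deficit. Both fuel combinations supply NADH to complex I, and the shortfall persists with uncoupler, which places the limitation in substrate oxidation or electron transport. A one-third loss of enzyme activity is compatible with a one-quarter loss of respiration.

That reading could be undone if diseased muscle yielded dirtier preparations, because extra non-mitochondrial protein would lower every rate per milligram. However, losing a third of complex I activity this way would require about 50% more total protein for the same mitochondria, and cytochrome c oxidase would fall by a third too. It is unchanged in those same preparations, so dilution does not explain the pattern.

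The pilot would therefore support a complex I deficit with cytochrome c oxidase spared, although three pairs give only a rough effect size for planning. Rotenone-sensitive complex I activity, also expressed relative to cytochrome c oxidase, is a sensible endpoint for the treatment study, with ADP-stimulated respiration on glutamate plus malate as its functional companion.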